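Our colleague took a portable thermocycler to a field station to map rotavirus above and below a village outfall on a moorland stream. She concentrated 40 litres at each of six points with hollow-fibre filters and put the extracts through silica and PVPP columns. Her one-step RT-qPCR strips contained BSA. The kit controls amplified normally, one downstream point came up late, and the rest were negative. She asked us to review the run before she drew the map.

Those negatives cannot be mapped yet. Whichever cycler is used, humic material can survive both columns, and BSA often buys a cycle at most. Rerun with T4 gene 32 protein added at 25 ng/µL final. This single-strand binding protein probably helps reverse transcription and can bring inhibited signals forward several cycles. The benefit is thinly documented and varies among labs, so spike rotavirus RNA into each extract and clean water, with and without the protein. Any negative whose spike still lags water by over about two cycles is inconclusive.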